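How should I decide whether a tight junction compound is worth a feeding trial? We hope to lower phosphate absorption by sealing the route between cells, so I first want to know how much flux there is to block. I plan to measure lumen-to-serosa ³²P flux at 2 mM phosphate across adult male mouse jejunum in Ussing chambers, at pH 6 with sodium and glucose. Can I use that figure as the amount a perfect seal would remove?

No, that would overstate your target. In this preparation, absorptive flux at 2 mM is greater than reverse flux. The surplus probably travels through the cells on a carrier. Carriers level off as concentration rises while diffusion keeps climbing, so even a saturated one can matter when the gradient is small.

Mount matched pieces and clamp them to 0 mV. Give one 2 mM phosphate plus tracer on the luminal side, and give the other the same on the serosal side. Equal fluxes let you treat transport as mostly passive. If absorption is higher, repeat with a NaPi-IIb inhibitor or in sodium-free buffer. Where that brings the directions together, take the blocked or reverse flux as the amount available to your compound. Where it does not, report total transport only.

To see whether the compound reduces passive flux at all, test it against vehicle at 70 mM, where the directions are similar. That exceeds normal luminal phosphate and will not give you the passive fraction in a fed mouse. Hold off on the feeding trial until you have that test and the paired fluxes.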